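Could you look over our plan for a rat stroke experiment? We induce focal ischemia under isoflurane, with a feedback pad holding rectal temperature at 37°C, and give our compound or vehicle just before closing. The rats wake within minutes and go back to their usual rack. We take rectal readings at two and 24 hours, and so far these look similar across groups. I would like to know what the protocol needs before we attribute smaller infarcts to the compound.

You need to measure and control the first hours after waking. Isoflurane dilates skin vessels and suppresses heat production, and thermoregulation can stay impaired after the gas has cleared. In a room near 21°C, expect even vehicle rats to fall to roughly 34.5°C about 45 minutes after waking, then recover over a few hours. Your first reading could miss that trough entirely.

Do not rely on stroke fever to compensate. Even with postoperative warming, hypertensive rats with filament occlusion may run at only 37–38°C. Fever can follow hypothalamic ischemia, which depends on the filament and occlusion time, so you would need evidence of it in your model.

I would proceed in this order.

1. Pilot your recovery conditions in sham and stroke rats, with implanted loggers sampling about every five minutes. The expected dip is inferred from rats without stroke, so this checks whether it applies to yours. Strain and room temperature can also change its size.
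2. Record air temperature beside the cages.
3. Put each recovery cage half over a 37°C mat for about six hours, letting the rat choose where to lie.
4. Set a threshold in advance, such as 36°C. Find each rat's minimum, time to minimum and time below that threshold, and compare these across treatments. Use individual traces, because averaging troughs that occur at different times makes the dip look shallower. Inspect the absolute values too, since matching groups can both be cold.
5. Continue logging through 24 hours and extend warming if needed. An occasional rat drops below 35°C once the mat is removed.

Cooling protects the brain and might strengthen your compound's effect even if both groups cool equally. That interaction is an unproven explanation for conflicting drug results, but you should confirm the smaller infarcts under measured normothermia before crediting the compound alone.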